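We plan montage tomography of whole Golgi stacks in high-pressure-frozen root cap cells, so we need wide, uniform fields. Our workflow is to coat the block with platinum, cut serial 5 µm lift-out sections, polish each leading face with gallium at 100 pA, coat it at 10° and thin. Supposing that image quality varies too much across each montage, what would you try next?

**Best answer:** Look at where your polishing beam goes in. Wherever milling begins on an uncovered surface, that surface's texture can end up on the cut below, probably because each bump changes how the material beneath it erodes. A film added afterwards takes on the same flaws.

Your beam goes in through section tops that sectioning has just laid bare. The front platinum can then contain voids, and thinning past them leaves thick and thin stripes. A small tomogram might fit between stripes, but a montage will cross them and lose detail in part of each stack. Neither gentler polishing nor coating the face head-on can be relied on to close those voids.

Try covering the tops before polishing. Deposit organometallic platinum for roughly 20 seconds with the grid perpendicular to the injector. Polish the faces through this layer at 30 kV and 1 nA, then coat them for roughly 60 seconds at your usual angle. This hasn't helped equally in all labs, so test it by cryo-TEM, looking for solid platinum and even thickness across a full montage width.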